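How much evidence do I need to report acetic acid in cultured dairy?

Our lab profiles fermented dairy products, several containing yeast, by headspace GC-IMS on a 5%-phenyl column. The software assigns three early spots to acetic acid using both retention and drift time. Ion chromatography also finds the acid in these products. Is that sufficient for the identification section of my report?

Best answer: You still need to show that the acid produces those spots. Ion chromatography establishes its presence, but IMS may register nothing from roughly 700 mg/L in dairy. Meanwhile, ethyl acetate can occupy two of its positions and diacetyl the third. Experience is mixed, and some setups separate them well, so inject each of the three on yours. Include an ethanol standard, because its tail can interfere.

Then do the most informative check. Measure a comparable product with little yeast activity and at least as much assayed acid, or spike your product with acid at matched pH. Spots that appear or grow accordingly support real detection. Otherwise, quote the acid from ion chromatography and tentatively rename only the spots that agree with your own ester or diacetyl standard, noting the overlap. Seek GC-MS confirmation where possible.

If diacetyl sits on an acid peak, try a polar column or, hardware permitting, explore drift tube temperatures of 60 to 140 °C. About 120 °C may work, but use the lowest setting that separates them, since heat adds noise. Afterwards, recheck all standards and an ethanol-rich sample.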